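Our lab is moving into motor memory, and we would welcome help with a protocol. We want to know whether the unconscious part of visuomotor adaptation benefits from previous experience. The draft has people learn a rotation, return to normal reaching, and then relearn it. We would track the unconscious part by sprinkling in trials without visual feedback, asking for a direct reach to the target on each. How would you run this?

People counter a rotation through both automatic recalibration and deliberate aiming. On a return visit to the task, the aiming comes back within a few reaches. Because they cannot be relied on to turn it off for single trials, your draft could credit recalibration with an improvement that belongs to strategy.

Keep their goal constant instead. Throughout both exposures, have them state where they intend to aim and then try to land the cursor on target. Hand angle minus stated aim is your implicit estimate. Use identical reporting procedures, since asking can encourage aiming. Follow each exposure, after the same delay, with about ten cycles of direct reaches without feedback.

Make the normal-feedback washout at least as long as learning, because leftover adaptation also resembles savings. That feedback can itself lower subsequent adaptation by a few degrees, so include controls who receive matched normal practice before their first rotation. Only a shortfall relative to them points to prior exposure.

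Choose early and late windows beforehand, such as cycles 3–7 and the last ten, and allow for either an increase or a decrease.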